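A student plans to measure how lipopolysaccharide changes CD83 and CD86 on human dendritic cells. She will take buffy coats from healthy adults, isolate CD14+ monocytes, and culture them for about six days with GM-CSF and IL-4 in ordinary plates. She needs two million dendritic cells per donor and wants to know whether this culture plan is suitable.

**Question 1. When does adult blood call for a different dendritic cell culture?**

The difficulty arises when growing cDC1-like cells from non-mobilized CD34+ progenitors, which fail to expand in a feeder-free cytokine week. Those yield more when plated directly on feeders with adapted cytokines, especially on human marrow mesenchymal stromal cells with OP9-hDLL1. As the gain is not uniform between labs, anyone doing that should check it against OP9 feeders using the same donors.

**Question 2. Does that apply to her cells?**

It does not, because she starts with CD14+ monocytes. They are plentiful in a buffy coat and become monocyte-derived dendritic cells with essentially no division. Her plan needs neither progenitor expansion nor feeders, and she is not aiming for cDC1s.

**Question 3. What should she do?**

She should seed several times as many monocytes as the dendritic cells she needs, allowing for losses, and replenish GM-CSF and IL-4 on her usual schedule. Around day six, she should count viable cells, stimulate some with lipopolysaccharide, and compare their markers with unstimulated cells from the same donor. Her plan is suitable, and she should proceed with it.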